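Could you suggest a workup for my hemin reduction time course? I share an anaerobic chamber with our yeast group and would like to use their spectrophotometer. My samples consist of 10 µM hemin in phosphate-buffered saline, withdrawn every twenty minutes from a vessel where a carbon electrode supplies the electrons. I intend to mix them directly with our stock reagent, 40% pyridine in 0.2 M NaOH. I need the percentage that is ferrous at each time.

Use the 40% reagent as you intend. It becomes a problem when it touches intact yeast, where the ferrous signal creeps upward, probably as injured cells spill reductants. Such samples need a 1–2 minute wash in 10% pyridine, with more added only after the cells are removed. Your electrons come from an electrode, and your aliquots hold only hemin and buffer. There is nothing to lyse.

1. Make the reagent fresh and deoxygenate it. Leave out ferricyanide, since it would oxidize your product.
2. Inside the chamber, combine 500 µL of sample with 500 µL of reagent, giving 20% pyridine.
3. Cap 900 µL tightly in a cuvette and scan from 500 to 600 nm. Repeat a few times over 15 minutes. If the peak shrinks, suspect an air leak.
4. Introduce 10 µL of 0.5 M dithionite in 0.5 M NaOH and take the fully reduced spectrum.
5. Subtract the blank and baseline, divide the original 557 nm peak by the final one, and multiply by 100.

Plot those percentages against electrolysis time.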